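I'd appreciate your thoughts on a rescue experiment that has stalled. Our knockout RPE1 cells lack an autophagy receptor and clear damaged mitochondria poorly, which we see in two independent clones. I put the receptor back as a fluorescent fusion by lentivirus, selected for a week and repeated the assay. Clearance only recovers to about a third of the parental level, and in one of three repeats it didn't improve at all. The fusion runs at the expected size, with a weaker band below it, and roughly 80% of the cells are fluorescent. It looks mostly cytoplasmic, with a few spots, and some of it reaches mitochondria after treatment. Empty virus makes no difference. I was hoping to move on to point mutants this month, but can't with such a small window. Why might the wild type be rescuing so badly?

My best bet is that the tag is compromising the receptor. Reaching mitochondria doesn't show that it can recruit the autophagy machinery, and 20% negative cells can't explain a gap this large.

1. The tag may obstruct binding. Move it to the other end with a flexible linker, or use HA. Receptors such as OPTN and NDP52 usually tolerate N-terminal tags.
2. Expression may be wrong, since excess receptor can sequester partners and too little won't suffice. Blot beside parental lysate with an antibody against the receptor, then sort for near-endogenous levels or change promoter. The lower band may simply be free fluorophore from lysosomal turnover, which a tag blot would help identify.
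3. The assay may be losing range, particularly given the failed repeat. Check that parental cells cleared well that day, that the fusion doesn't bleed into your reporter, and that Parkin levels match if you express it.
4. The cDNA may be the wrong isoform or carry a mutation, so sequence the plasmid.

I'd transduce both clones with untagged receptor, the opposite fusion and your current construct, then compare clearance in low, medium and high expressers. Rescue by untagged protein alone implicates the tags, while rescue in one expression bin implicates dose. If nothing works, try a fresh knockout pool, as the clones may have adapted. Meanwhile, make the mutants in the untagged backbone.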